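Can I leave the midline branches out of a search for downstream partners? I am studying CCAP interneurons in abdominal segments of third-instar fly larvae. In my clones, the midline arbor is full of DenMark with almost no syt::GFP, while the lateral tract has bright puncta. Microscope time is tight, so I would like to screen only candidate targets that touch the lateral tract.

Keep the midline in your search. In peptidergic neurons, syt::GFP may chiefly report dense-core vesicles, so bright lateral puncta cannot vouch for its ability to reveal clear-vesicle synapses medially. Image nsyb::GFP alongside CCAP immunostaining. Midline nsyb::GFP puncta without peptide would suggest classical transmitter output from that DenMark-rich arbor. Because the reporters' preferences are only inferred from staining, confirm by serial-section immunogold electron microscopy, looking in identified profiles for clustered clear vesicles or a dense bar facing a postsynaptic thickening. A lateral-only screen could discard real targets.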